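**Checking a survival assay**

Finding enzymes that cut bacterial walls is often done with a gel containing wall material, in which activity clears a band. Weak enzymes can leave the lane blank, probably because a densely linked network stays in place despite some cutting. Less crosslinked walls can reveal them.

Aggregation seeds of α-synuclein are sought by adding brain extract to dividing cells that report clumping. Real seeds can be missed, possibly because slow aggregates are outrun by division. A faster-aggregating reporter sometimes helps. In both assays, the initial event counts only if a larger change follows.

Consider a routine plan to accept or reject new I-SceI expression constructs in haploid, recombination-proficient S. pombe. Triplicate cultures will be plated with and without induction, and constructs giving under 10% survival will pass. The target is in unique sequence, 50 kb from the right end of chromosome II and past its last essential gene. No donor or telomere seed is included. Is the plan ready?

The pass mark rests on a later change, so constructs that act without producing it will fail. Cleavage corresponds to wall cutting or seeding, and death to the band or clump. Even excellent constructs would be rejected. Unlike the missed enzymes and seeds, however, they need not be weak or slow, so a longer wait will not help.

The plan needs a different site. Survival after cutting at this one can approach 100%. Cells lose the dispensable fragment, and degradation continues about 19 kb inward to a repeat, which recombines to gain a new end. Unique sequence around the cut is therefore no protection.

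Use an internal target such as lys1, with essential genes on both sides and no nearby flanking direct repeats. Pilot active and inactive enzymes, measuring cutting in the first hours by qPCR against an uncut locus. Once cutting is shown to kill, set the pass mark using induced over uninduced colony counts, normalised to a no-site control.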